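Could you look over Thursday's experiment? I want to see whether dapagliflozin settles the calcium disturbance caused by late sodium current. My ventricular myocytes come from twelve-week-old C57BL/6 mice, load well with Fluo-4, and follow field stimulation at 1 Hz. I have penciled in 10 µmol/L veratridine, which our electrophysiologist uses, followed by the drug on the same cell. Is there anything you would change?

Start veratridine near 20 nmol/L instead, and expect transients between stimuli within minutes. Your planned dose would probably overload the cells irreversibly. Your colleague's pipette controls voltage and sodium, whereas your cells can accumulate sodium, and therefore calcium, with every beat.

Superfuse for three minutes and count unstimulated peaks during the last 50 seconds. Step up gently if there are none, and step down if hypercontracture threatens. Add dapagliflozin only once you have sustained events in surviving cells. Run this pilot first, because the suggested dose comes from just one laboratory.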